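# Missing transmembrane helices in InterProScan

When using InterProScan to separate membrane-anchored from soluble proteins, expect the online service as it stood around 2013 to omit terminal transmembrane helices from sequences identical to a UniProt entry. This expectation rests on practical experience. The omission makes anchored proteins look soluble, so a dataset mixing UniProt sequences with novel ones can suggest false gains or losses of anchors.

Exact identity triggers the omission. Changing one residue restores the predictions, and running TMHMM and SignalP directly finds the missed segments. A licensing restriction is a possible explanation that has not been shown, and neither remedy depends on it.

The problem is known from BACE-family proteases. Whether it extends to later versions, local installations or other protein families is not established.

To check your setup, submit human BACE1 (P56817) unchanged and with one residue altered, looking for a helix near residues 458–478. If only the altered copy shows it, use either remedy and retest earlier negatives. If both do, use InterProScan normally. If neither does, confirm that a transmembrane predictor ran, and run one directly. If you cannot check, predict directly.

What to do depends on the sequence and where the result came from:

- **For a sequence that might match UniProt on an affected setup,** run TMHMM and SignalP directly on the original, or change one residue in a working copy and resubmit. Choose a conservative substitution away from the termini and hydrophobic stretches, so that you leave the segments of interest intact. Record the change and use the original for all other analyses.
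- **For a sequence with no identical UniProt entry,** ordinary submission is appropriate. Judge this by the residues themselves, because a sequence from another database or your own assembly can still match an entry exactly.
- **For an archived negative from a UniProt-identical sequence,** treat membrane anchoring as undetermined and retest, even if your current setup passes the check.
- **For a protein from a gene prediction,** also look for truncated ends, since a missing terminus can remove an anchor. Comparing it with homologs by BLASTP and with transcripts is a workable way to do this.

Interpret recovered helices by position. An N-terminal helix may be a signal peptide, whereas a C-terminal helix beyond the catalytic domain supports anchoring. Call a protein predicted soluble only when a transmembrane predictor has actually run on its complete sequence and found no anchor.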